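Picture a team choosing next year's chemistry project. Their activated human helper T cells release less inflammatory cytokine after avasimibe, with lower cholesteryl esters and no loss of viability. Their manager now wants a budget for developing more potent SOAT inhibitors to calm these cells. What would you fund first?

I would fund a target check, because they could spend the year on the wrong enzyme. Avasimibe also turns down glucosylceramide synthase in these cells. Have them measure plasma membrane hexosylceramide and ceramide, looking for a falling ratio. Then repeat the cytokine assay with eliglustat, which selectively blocks that synthase, and with pactimibe, dosed for equal ester loss. D-PDMP is too unselective to decide this. If pactimibe alone copies avasimibe and spares sphingolipids, the SOAT project has support. If eliglustat alone does, better SOAT inhibitors will probably miss the benefit.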